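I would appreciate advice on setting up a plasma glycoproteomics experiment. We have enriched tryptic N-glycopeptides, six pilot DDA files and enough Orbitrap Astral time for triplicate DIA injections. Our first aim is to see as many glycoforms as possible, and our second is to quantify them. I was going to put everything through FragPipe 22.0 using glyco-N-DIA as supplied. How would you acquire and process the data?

Use a direct search of the DIA spectra for your first aim. Your proposed workflow leaves glycans without UniMod identifiers out of the library, even after identifying them. Expect to lose approaching half your identifications, and further DDA runs or a bigger glycan database will meet the same filter.

1. Set the precursor range from your pilot identifications. A reasonable start is m/z 955–1655, with 3 Th windows, 4 ms injections and 30% normalized collision energy. Wider windows mix more precursors, while higher energy sacrifices informative Y ions.

2. Search in Byonic, computing precursor mass and charge from MS1. Allow two precursors per scan and tolerances of 10 ppm for precursors and 20 ppm for fragments. Filter each run to a 1% false discovery rate and require repeat detection among your triplicates. Avoid substituting DIA-Umpire, which gives roughly a quarter of the depth, or MSFragger with DIA treated as DDA, which finds very little.

3. For quantification, search the DDA files and export a library. Reduce the accepted identifications and the library to unique peptide-glycan pairs. Calculate retention as exported pairs divided by identified pairs, overall and per composition. Look up vanished compositions in the builder's UniMod table.

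4. If any are missing, try extending the table or using a builder that accepts arbitrary masses. Both repairs are untested, so repeat the audit and follow restored glycans into the quantitative output. Failing that, report direct-search coverage and say that you quantified a subset.

5. Examine Y ions and monoisotopic peaks for key hits. Two fucoses lie just 1.02 Da from one sialic acid, and oxidation mimics the hexose-fucose difference.

The evidence for these expectations is thin, and engines control errors differently, so compare routes on your own files. Byonic's peptide-level filter does not validate glycans, and it will miss some library hits.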